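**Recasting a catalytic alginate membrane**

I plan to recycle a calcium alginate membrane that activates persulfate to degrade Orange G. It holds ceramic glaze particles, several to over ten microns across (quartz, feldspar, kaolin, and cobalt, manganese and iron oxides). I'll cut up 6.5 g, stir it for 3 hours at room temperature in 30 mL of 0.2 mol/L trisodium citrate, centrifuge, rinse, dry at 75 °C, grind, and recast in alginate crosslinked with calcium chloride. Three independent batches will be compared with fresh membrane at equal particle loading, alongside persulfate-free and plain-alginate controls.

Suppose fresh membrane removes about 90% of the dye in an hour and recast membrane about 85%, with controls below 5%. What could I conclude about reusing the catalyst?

Let's follow the particles through the recovery. We have 6 mmol of citrate, against roughly a millimole of calcium or less if the 6.5 g is wet gel containing a few percent alginate. That is ample to undo the crosslinks, and dense mineral grains several microns across will pellet readily. Drying at 75 °C is far too mild to transform them.

Citrate also binds cobalt, manganese and iron, so could we be stripping out the catalyst? To matter, it would have to dissolve much of the accessible oxide or leave its surface blocked. But trisodium citrate is mildly alkaline, and coarse oxides dissolve slowly at room temperature without acid or a strong reductant. We would expect slight surface loss, and 85% removal after recasting argues against anything severe. With the controls below 5%, neither adsorption nor alginate with persulfate explains that activity.

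Next we should ask what equal loading tells us. It compares activity per gram of recovered powder, so it leaves out whatever we lose during rinsing and grinding. Those losses are probably modest, and weighing the washed, dried powder will give us an approximate recovery to report alongside the activity.

So we can conclude that the catalyst survives one round of recovery and recasting with most of its decolourising performance intact, achieving about 94% of the fresh membrane's one-hour removal. That figure describes the endpoint, since first-order kinetics would put the rate constant at roughly 80% of fresh, if the five-point gap exceeds batch scatter. The recycling method works as planned, and further cycles would establish its lifetime.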